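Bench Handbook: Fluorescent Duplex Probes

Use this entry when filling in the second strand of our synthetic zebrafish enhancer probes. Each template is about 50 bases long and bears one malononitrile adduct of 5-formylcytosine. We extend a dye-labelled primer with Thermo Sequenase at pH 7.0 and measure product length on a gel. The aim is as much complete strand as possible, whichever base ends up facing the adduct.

This adduct templates both A and G at pH 7.0, and inserting A makes the enzyme pause.

1. Limit dATP to 37.5 µM. Adding more because the adduct "reads as T" encourages truncation.
2. Supply 150 µM dGTP to outcompete it, plus 75 µM each of dCTP and dTTP.
3. Incubate for two hours at 60 °C, because insertion here is slow.
4. Inspect every new probe's gel, since few templates support these amounts. If stalling remains strong, decrease dATP relative to dGTP, watching for stops caused by too little dATP.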